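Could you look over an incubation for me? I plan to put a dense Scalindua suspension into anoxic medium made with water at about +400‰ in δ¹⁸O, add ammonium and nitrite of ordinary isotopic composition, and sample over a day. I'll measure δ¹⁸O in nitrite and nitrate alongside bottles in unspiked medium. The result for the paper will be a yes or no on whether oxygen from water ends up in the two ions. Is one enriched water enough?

Go ahead with your single enriched water and compare it directly with the unspiked bottles. A strong label suits this question well.

Dense Scalindua cultures do cause trouble when people fit oxygen isotope effects to such incubations. Those estimates drift with water δ¹⁸O, so that job calls for about four graded waters fitted separately. Your yes-or-no answer comes straight from the measurements and uses no fitted isotope effect. Whatever causes the drift, it leaves this demonstration sound.

1. Divide one suspension between enriched and unspiked medium, with three bottles of each. Use the same substrate stocks so that water is the only intended difference.
2. Measure the δ¹⁸O of both waters, and take starting samples for nitrite and nitrate concentrations and isotopes.
3. Sample several times through the day. Include the first few hours, because nitrite exchanges oxygen with water quickly in these cultures.
4. Filter each sample promptly, and preserve or process it by your validated procedure. Avoid storing nitrite in acid, which speeds exchange after sampling.
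5. Analyse the two ions separately, removing nitrite before the nitrate measurement. This keeps labelled nitrite from being counted as labelled nitrate. Run your usual standards and blanks.
6. At each time, subtract the mean δ¹⁸O in the unspiked bottles from that in the enriched bottles, for each ion. A difference that grows well beyond replicate scatter and analytical error shows that water oxygen has entered it.
7. If you also want to say how much the cells contribute, include cell-free enriched bottles, since nitrite can exchange oxygen without them.

Plot the measured time courses for both treatments, and report the enrichment as your evidence that water oxygen enters nitrite and nitrate.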